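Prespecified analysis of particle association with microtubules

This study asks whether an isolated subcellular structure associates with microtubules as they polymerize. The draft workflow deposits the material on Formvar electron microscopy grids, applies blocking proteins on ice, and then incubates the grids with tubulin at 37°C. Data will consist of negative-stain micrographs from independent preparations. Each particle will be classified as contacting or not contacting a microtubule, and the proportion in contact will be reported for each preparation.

Add a second block at the reaction temperature before any grid meets tubulin: 10% goat serum with 1:100 protease inhibitor cocktail, for 15 minutes at 37°C, followed by a short rinse. With cold blocking alone, the film itself may hold microtubules, and those lying across particles would be scored as bound. Warming may uncover adhesive sites, which a plain buffer incubation would not fill.

That explanation is unproven and the bias has no established size, so the first analysis will be microtubules per random field on grids without sample. Unblocked grids must show polymerization, cold-blocked grids will reveal the draft workflow's background, and grids blocked at both temperatures must be nearly clear. Failing that, extend the warm incubation and repeat.

The main comparison will be the contact fraction of particles against that of size-matched latex beads blocked identically. Tubulin-only images will set a size cutoff excluding look-alike material, and sample exposed only to GTP will be inspected for damage. An excess over beads will be interpreted as association, leaving capture versus nucleation unresolved.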